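A microbiologist would naturally assume that if indole shields normal bacteria from an antibiotic, but the same dose fails to shield a mutant, the missing gene is essential for protection. Yet the mutant may be protected at another dose. Possibly the mutation shifts a balance between indole's helpful and stressful effects.

Software has preferences too. Gently trimming sequencing reads suits some programs that assemble them into genes, but makes another recover far fewer, probably because leftover errors trouble it more. In both fields, a setting that serves one contestant can make a different one look incapable.

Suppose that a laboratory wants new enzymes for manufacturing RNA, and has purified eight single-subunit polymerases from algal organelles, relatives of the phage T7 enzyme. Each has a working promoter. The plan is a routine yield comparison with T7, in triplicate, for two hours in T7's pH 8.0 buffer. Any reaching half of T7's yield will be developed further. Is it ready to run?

The entrants have varied origins, but the recipe comes from just one of them. A test like that measures both ability and distance from preferred conditions, with no way to tell them apart. The buffer corresponds to the normal bacteria's indole dose, or to the gentle trim, and an algal enzyme that prefers something else could miss the cutoff undeservedly.

The analogies can't say which way to move, but experience with phage enzymes offers a lead. Some polymerases mined from phage genomes peak sharply near pH 6.5, and standard buffer understates their output roughly two- to sixfold. The evidence covers very few enzymes, so for algal relatives this is only a suspicion.

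The plan needs that suspicion tested. Run everything at pH 6.5 in 40 mM MES, and at 7.5 and 8.0 in HEPES. Stopping at neutrality could miss most of a rise. Extend the range wherever an end value wins, and only then apply the cutoff, comparing each enzyme's best yield with T7's best.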